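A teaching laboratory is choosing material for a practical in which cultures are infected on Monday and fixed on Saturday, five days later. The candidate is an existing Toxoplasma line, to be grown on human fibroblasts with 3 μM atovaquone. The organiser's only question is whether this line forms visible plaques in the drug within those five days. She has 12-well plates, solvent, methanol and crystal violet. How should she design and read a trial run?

The five-day limit is part of the question itself, and that settles the endpoint.

Consider how a plaque comes about. A parasite invades a cell, multiplies and bursts out, and its descendants repeat the cycle in neighbouring cells. Eventually the patch of destroyed fibroblasts is large enough to see. The count on any day therefore measures the founders that both survived and produced a visible clearing by that day.

Trouble arises when that count is taken to mean all survivors. In atovaquone, an RH-derived mutant lacking TgMSH1 and its parent both leave wells without plaques at days 5–7, although the mutant has severalfold more by day 12. Anyone comparing their survival must wait. The organiser, however, wants exactly what a day-5 count measures. A plaque that appeared the following week could not change her answer, so the usual procedure follows.

First, she needs equal numbers of founders in treated and control wells. She can add 500 parasites per well to confluent fibroblasts and allow 4–5 hours for invasion.

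Second, she needs to know that the inoculum can make plaques on this schedule at all. She should replace the medium with 3 μM atovaquone in some wells and matched solvent in the others, and leave the plates undisturbed.

Third, she needs to see what the class would see. On day 5, she should fix every well with 100% methanol, stain with crystal violet and count. If she wants a number, 100 × plaques in drug / plaques in solvent gives the relative plaque count on that day.

Plaques in the treated wells mean that the answer is yes. Plaques in solvent alone mean that it is no, without implying that the treated parasites died. If the solvent wells are blank too, she should check the inoculum and repeat. She should fix on day 5 as planned and choose on that result.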